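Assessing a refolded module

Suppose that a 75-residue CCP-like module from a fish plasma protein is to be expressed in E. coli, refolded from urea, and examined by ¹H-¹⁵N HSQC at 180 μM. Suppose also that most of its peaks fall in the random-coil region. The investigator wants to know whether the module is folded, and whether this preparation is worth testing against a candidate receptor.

Before declaring the module disordered, dilute it to about 20 μM, add CHAPS in steps to 10 mM, and repeat the HSQC. The first spectrum alone can deceive: the CCP-like domain TGM-D1 looks just as poor after refolding, yet displays many dispersed peaks after this treatment, possibly because aggregates break up. A negative binding result in detergent is also inconclusive, so mix 1.2 equivalents of unlabeled module with ¹⁵N-labeled receptor without CHAPS, and examine intensities and shifts against a nonbinding control. Turn to new refolding conditions or constructs if the dilute CHAPS spectrum remains clustered.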